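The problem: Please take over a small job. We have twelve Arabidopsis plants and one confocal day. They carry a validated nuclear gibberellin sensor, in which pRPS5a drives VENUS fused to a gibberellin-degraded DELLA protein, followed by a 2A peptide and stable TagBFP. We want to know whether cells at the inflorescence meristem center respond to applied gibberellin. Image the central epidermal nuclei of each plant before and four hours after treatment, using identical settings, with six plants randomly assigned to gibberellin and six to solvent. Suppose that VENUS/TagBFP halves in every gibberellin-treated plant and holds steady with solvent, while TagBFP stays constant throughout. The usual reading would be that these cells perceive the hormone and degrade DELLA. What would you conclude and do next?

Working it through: Let's see whether anything besides DELLA degradation could separate these groups. Both get solvent, handling and two rounds of imaging, and assignment was random. Bleaching, dissection stress and time of day would therefore have moved the control ratio too, and it held steady.

What does gibberellin itself bring along? It can promote growth, which might dilute the reporter or shift nuclei relative to the focal plane. But dilution would affect both colors, and these are surface nuclei with unchanged TagBFP, so neither explains a selective halving. Gibberellin is also a weak acid, and VENUS is more acid-sensitive than TagBFP. Still, ordinary micromolar doses are very unlikely to hold a buffered nucleus acidic enough to halve VENUS four hours later.

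Reduced synthesis deserves a closer look. The 2A peptide ties production of the two proteins together, but if production stopped, a short-lived VENUS fusion would fall while stable TagBFP lingered. Constant blue signal alone cannot exclude that. However, it would require gibberellin to sharply suppress a ribosomal protein promoter, or translation generally, in dividing cells within hours. I know of no reason to expect that, whereas DELLA destruction is the hormone's established action and the response this sensor was validated to report.

Could the center merely be echoing perception elsewhere? As I understand the pathway, degradation requires the gibberellin-bound GID1 receptor to contact the DELLA protein itself, and a nuclear fusion this large is unlikely to drain into neighboring tissue. The hormone may have arrived through other cells, or been converted on the way, but perception would still be local. That also fits the question, which concerns applied hormone and asks nothing about endogenous levels or subsequent growth.

None of these alternatives holds up well, so I would confidently accept the usual reading that central epidermal cells perceive applied gibberellin and degrade the DELLA reporter. Next I would calculate one after-to-before ratio per plant, plot the six treated values against the six controls, and write it up. No further experiment is needed for this claim.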